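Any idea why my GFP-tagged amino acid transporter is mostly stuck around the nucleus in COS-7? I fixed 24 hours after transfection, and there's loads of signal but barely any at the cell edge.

Most likely you're making more transporter than the cells can fold and export, so it's backing up in the ER. COS-7 cells amplify plasmids with an SV40 origin, which makes this common. In order, I'd consider these causes:

- Expression is too high or too recent. Use a fifth to a tenth of the DNA, topped up with empty vector, and image the dimmer cells at 48 hours.
- A partner is missing. LAT1, LAT2 and xCT need CD98hc (SLC3A2), b0,+AT needs rBAT, and B0AT1 needs collectrin or ACE2. If yours is one of these, start by cotransfecting the partner 1:1.
- GFP is disrupting folding or masking a trafficking signal. Move it to the other end with a flexible linker, or fall back on a small HA tag.

One plate with a DNA titration, with and without any partner, should separate the first two. Costain for calnexin and GM130: a network with a nuclear ring indicates ER, while a compact patch to one side suggests Golgi. Check the expected location too, since some, such as SLC38A9, normally live on lysosomes.

COS-7 cells are so flat that surface protein often looks like a faint haze with no bright rim. Before recloning, try surface biotinylation or an uptake assay, as you may already have enough there.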